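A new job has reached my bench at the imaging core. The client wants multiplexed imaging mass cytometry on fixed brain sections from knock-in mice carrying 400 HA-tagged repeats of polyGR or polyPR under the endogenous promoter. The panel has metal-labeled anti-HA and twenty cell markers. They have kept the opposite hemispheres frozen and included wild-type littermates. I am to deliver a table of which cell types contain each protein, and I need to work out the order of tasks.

Metal labels still rely on antibodies binding fixed tissue. Long polyPR from a native promoter may give me only background, even with a strong polyGR signal. Adding anti-PR is worth trying, but it could fail for the same lack of accessible epitope. My table would then falsely say that no cells contain polyPR.

So the frozen hemispheres come first. I'll request RT-qPCR with primers across a shared upstream exon junction and in HA, calculated as 2^(−ΔΔCt) against a housekeeping gene and the polyGR line. For protein, I'll homogenize in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. The supernatants go into sandwich immunoassays for each repeat, controlled with wild type and the other line.

Since the evidence is slim, I'll then pilot both antibodies on small regions, including polyGR tissue and ideally known PR aggregates. Only signal above wild type earns a cell-type assignment. Positive lysate alone means polyPR is expressed but unmapped. Negative lysate sends me back to assay sensitivity and repeat integrity.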